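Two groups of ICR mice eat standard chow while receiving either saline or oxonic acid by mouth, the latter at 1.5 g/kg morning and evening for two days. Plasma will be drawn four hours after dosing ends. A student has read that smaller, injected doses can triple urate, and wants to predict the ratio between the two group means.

Near steady state, urate equals production divided by clearance: C = P/(R + fU). Here R is excretory clearance, U is uricase clearance, and f is the fraction uninhibited. The treated-to-saline ratio is therefore (R + U)/(R + fU).

Injections cannot tell you f after gavage. Here inhibition appears incomplete, so predict roughly one. Adding 1.5 g/kg inosine per dose increases P, yet yields only about 120 µM.

Outcomes differ among laboratories: oral oxonate alone, 250 mg/kg daily for seven days, can elevate urate in Kunming mice, with kidney injury. Test your regimen against saline at one, two, four and eight hours first.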